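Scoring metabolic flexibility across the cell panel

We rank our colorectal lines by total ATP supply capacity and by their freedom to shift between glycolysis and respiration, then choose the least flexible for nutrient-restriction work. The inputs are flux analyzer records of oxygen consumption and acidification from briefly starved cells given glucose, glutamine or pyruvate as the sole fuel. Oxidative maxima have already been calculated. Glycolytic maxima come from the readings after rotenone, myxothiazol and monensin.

1. Label each line's glucose-fed glycolytic maximum G and each identically treated sugar-free value B. Unexplained acidification can survive standard corrections, making cells without sugar look able to switch pathways.
2. Report B/G for every line, because the rough expectation of one sixth has limited support.
3. Within each experiment, calculate total capacity (glycolytic plus oxidative maxima) and flexibility with and without B, since derived scores can magnify this floor.
4. Select lines whose ranking holds both ways, because subtraction assumes, without validation, that the background is unchanged by glucose.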